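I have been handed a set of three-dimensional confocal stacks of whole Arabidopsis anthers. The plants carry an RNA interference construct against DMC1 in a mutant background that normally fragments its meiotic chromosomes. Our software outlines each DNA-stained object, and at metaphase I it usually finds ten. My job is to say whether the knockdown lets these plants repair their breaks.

Ten objects need not mean ten unbroken chromosomes. Pieces held against a sister would share one outline, however sharp my optics. Cohesion is only the likely explanation, but I can check for masking by comparing divisions.

I need older anthers, at anaphase II to early telophase II, when sisters have parted. I'll calculate the fraction of cells with fragments per plant, alongside the untransformed mutant, knockdown-only plants and *dmc1*. I'll claim repair only if breaks form and late fragmentation stays near *dmc1* levels, and I'll check seed set against *dmc1* too.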